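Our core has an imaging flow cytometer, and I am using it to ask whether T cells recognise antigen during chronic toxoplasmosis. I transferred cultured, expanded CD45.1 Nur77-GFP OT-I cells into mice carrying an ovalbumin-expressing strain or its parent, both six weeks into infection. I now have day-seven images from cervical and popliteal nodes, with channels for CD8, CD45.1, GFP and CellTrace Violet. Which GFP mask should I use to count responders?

These images arise from two different processes. GFP is made after receptor signalling and then decays, whereas the violet dye roughly halves at each division and keeps a record of the whole week. In expanded cells, day-seven GFP can look identical with and without antigen while complete dye loss differs around fivefold. A better mask will not fix that. The cause is unsettled and the evidence covers one model, so check whether GFP separates your infections before relying on it.

Score division instead. Select focused, single CD8 cells that carry CD45.1, without requiring any violet signal, or you will discard the most divided donors. Use total violet intensity in host CD8 cells to define full dilution, and find the percentage of donors in that range for each mouse and node. Then take the ovalbumin mean minus the parental mean for each node type. Call recognition when this stays positive across repeats, with experiment as a blocking factor.

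Popliteal nodes may score as highly as cervical nodes, so never subtract them as background. Cells travel, and dye cannot tell you where they divided.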